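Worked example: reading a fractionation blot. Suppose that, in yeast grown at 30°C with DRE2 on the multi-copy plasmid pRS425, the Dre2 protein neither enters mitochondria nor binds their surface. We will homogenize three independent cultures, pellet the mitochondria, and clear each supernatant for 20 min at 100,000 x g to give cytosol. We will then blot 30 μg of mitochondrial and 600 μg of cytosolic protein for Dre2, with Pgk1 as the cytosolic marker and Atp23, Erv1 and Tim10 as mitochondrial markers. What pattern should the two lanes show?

Start with where each protein goes. A soluble protein that neither enters nor binds mitochondria stays in the supernatant when they are pelleted. It also stays there during 20 min at 100,000 x g, which removes membranes and large particles. Dre2 should therefore travel with Pgk1.

Next consider the loading. The cytosolic lane receives twenty times more protein, but mitochondria hold only a small share of cell protein, roughly 5 to 10%. The two lanes thus represent broadly similar numbers of cells, and their bands give a rough picture of how each protein is distributed.

Could expression from a multi-copy plasmid produce Dre2 aggregates that pellet with the mitochondria? A substantial share would have to misfold into particles large enough to sediment in a moderate-speed spin, yet escape the initial removal of debris. Here a native, soluble yeast protein is being made in its own host at a normal growth temperature, with no heat stress or destabilizing mutation. Extra gene copies alone give little reason to expect aggregation on that scale, so the prediction stays the same. Their main effect will be to strengthen the cytosolic band.

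The markers show whether the separation worked. Pgk1 reveals how much cytosol was carried into the pellet, so a trace of Dre2 accompanied by a similar proportion of Pgk1 would be ordinary contamination. Atp23, Erv1 and Tim10 are intermembrane space proteins, and their retention in the pellet shows that the outer membranes largely survived homogenization.

In all three cultures, the cytosolic lane should show strong Dre2 and Pgk1 bands, with little or no Atp23, Erv1 or Tim10. The mitochondrial lane should show those three markers clearly, with Dre2 and Pgk1 absent or barely detectable.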